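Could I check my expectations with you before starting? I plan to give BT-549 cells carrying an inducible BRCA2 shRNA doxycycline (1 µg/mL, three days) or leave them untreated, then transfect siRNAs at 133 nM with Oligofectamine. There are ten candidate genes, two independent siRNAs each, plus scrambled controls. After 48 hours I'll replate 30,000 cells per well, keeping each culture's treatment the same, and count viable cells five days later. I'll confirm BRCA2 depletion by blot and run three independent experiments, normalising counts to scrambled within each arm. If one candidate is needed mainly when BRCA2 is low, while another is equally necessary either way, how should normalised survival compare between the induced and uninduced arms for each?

Let's follow one induced cell. For three days it makes shRNA and its BRCA2 declines, so it is already short of repair capacity when the siRNA arrives. Over the next two days it loses the candidate protein, is replated, and then attempts perhaps two or three divisions before we count.

Could it recover along the way? The brief spell without doxycycline during washing and trypsinisation is far too short to rebuild BRCA2, and induction continues afterwards. With ordinary medium renewal, it should stay depleted. The siRNA does dilute with division, but knockdown generally lasts through much of this week, and late recovery won't restore lost divisions. That might soften an effect without reversing it.

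We might also worry that the shRNA and 133 nM siRNA compete for Argonaute. The scrambled cells carry the same load, however, and competition would have to relieve silencing substantially to hide a dependency. That is unlikely with effective siRNAs, and a blot of transfected cells would reveal any BRCA2 rebound. General slowing from doxycycline or BRCA2 loss largely divides out when we normalise within each arm.

So we expect the BRCA2-dependent candidate to give clearly lower normalised survival in the induced arm, for illustration 0.4 against 0.9, with both siRNAs agreeing. The equally necessary candidate should fall by a similar proportion in both arms, say to 0.4 in each, even if the raw counts differ. An induced-to-uninduced ratio well below one marks the selective dependency, while a ratio near one, with both values reduced, marks the general requirement.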